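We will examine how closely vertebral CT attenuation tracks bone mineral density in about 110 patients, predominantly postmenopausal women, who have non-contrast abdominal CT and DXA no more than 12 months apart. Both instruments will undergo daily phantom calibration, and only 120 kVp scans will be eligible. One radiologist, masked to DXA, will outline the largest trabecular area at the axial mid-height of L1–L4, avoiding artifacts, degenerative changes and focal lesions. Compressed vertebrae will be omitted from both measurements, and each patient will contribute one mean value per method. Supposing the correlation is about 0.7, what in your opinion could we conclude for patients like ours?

The main thing to weigh is that the two methods see different bone. Your CT region samples trabecular bone and marrow, whereas DXA also includes cortex, posterior elements, osteophytes and overlying aortic calcium. In postmenopausal women, degeneration can raise DXA readings while attenuation stays low. That probably explains some of the scatter, but it is part of the relationship you want to describe and would tend to weaken the correlation.

The interval between scans matters much less. Typical bone loss of roughly 1–2% a year is small beside differences of roughly 15% between patients, so only a sizeable subgroup with rapid changes, such as those starting high-dose steroids, would shift the result. Fixed voltage, no contrast and matched vertebrae remove the main technical concerns.

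You could conclude that vertebral attenuation tracks lumbar DXA density moderately strongly in patients like yours, with a 95% confidence interval of about 0.59 to 0.78 and about half the variance shared. That supports its promise for flagging patients who merit DXA. It does not make the methods interchangeable, because individual prediction errors would still be about 70% of the original spread in density, and any diagnostic threshold would need its own validation.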